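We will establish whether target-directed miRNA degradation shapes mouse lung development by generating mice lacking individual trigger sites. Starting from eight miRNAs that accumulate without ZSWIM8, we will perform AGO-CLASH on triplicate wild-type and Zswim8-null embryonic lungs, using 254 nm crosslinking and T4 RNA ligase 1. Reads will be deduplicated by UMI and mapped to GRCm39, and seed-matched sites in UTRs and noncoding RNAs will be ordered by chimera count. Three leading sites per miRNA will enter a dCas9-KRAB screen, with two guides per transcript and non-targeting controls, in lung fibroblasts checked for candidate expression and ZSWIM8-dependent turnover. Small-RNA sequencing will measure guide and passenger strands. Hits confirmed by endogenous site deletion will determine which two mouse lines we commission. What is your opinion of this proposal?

Each stage of this proposal can only test what the previous stage passes on, so the main question is where a real trigger might be lost. Ultraviolet crosslinking favours certain sequences and penetrates tissue unevenly, while T4 RNA ligase 1 favours accessible ends. These biases distort recovery between sites, but should largely cancel when the same site is compared between genotypes. UMIs remove amplification duplicates without correcting either bias.

That matters because candidates are ordered by chimera count, which reflects transcript abundance, occupancy and ligation efficiency. A miRNA may have hundreds of ordinary seed-matched targets and only one or two triggers. Triggers usually pair extensively with the miRNA's 3′ region, and they can be scarce because one transcript directs repeated rounds of degradation. In wild-type tissue, they also destroy the very complexes being counted. Removing ZSWIM8 should preserve those complexes, but the proposed ranking makes no use of that contrast. The three leading sites could easily all be ordinary targets in abundant transcripts, though counts have picked out triggers better in some laboratories' data than in others'.

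The later steps are less worrying. KRAB can silence neighbouring promoters, and repressing a whole transcript can alter miRNA production indirectly. However, passenger-strand measurements help separate production from turnover, and endogenous deletion tests the site itself. Fibroblasts could lack the relevant transcripts or machinery, but both are being checked. These safeguards make a mouse line based on a false trigger unlikely, although none can recover a true trigger omitted from the screen.

There is therefore a substantial risk of an empty or badly incomplete screen, and one change is warranted with fairly high confidence. Before choosing three sites per miRNA, rank candidates by extensive 3′ pairing together with enrichment in null over wild-type lungs, using counts only as a detection threshold. Enrichment should be calculated from each site's share of that miRNA's chimeras, since miRNA accumulation will raise counts at ordinary targets too. The remaining work can then proceed as proposed.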